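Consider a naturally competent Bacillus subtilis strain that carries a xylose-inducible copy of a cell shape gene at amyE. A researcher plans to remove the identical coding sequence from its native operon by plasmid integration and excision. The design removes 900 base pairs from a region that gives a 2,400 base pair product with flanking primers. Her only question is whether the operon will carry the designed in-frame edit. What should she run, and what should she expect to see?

Flanking PCR followed by sequencing of the junction will answer her question.

More is needed when a strain is to be described as lacking a gene altogether. After integration and excision in a naturally competent bacterium, a clone can keep a copy away from the native site, although the evidence is a passing observation and the cause is unknown. A claimed knockout therefore calls for a test of the whole genome, usually starting with primers inside the deleted sequence.

This strain, however, carries the gene at amyE by design, and the question concerns only the operon. Internal primers would give a band from correct and incorrect clones alike. She can proceed in the ordinary way.

1. Streak the candidates to single colonies after excision and prepare DNA from each.
2. Amplify across the locus with primers outside the homology arms, so that the product comes from the chromosome. Include the parent and a reaction without template.
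3. Compare the sizes. The parent should give 2,400 base pairs and an edited clone 2,400 − 900 = 1,500 base pairs. Expect some candidates to give the parental size, because excision can restore the original allele. If both bands appear, purify the clone again and repeat.
4. Confirm plasmid loss with backbone primers as the routine close of the construction, using the plasmid as a positive control.
5. Sequence the shorter product across the junction and align it with the design. Check that the endpoints are exact and the reading frame is preserved, since a gel cannot reveal an error of a few bases.

If a purified clone gives only the 1,500 base pair product and its sequence matches the design, she should conclude that the operon carries the intended edit.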